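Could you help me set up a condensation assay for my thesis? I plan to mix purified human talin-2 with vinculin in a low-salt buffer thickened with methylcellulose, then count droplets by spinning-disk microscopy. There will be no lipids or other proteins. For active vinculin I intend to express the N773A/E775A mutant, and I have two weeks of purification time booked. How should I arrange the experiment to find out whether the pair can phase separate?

Change the construct before you start purifying. Two contacts hold vinculin's head to its tail, and in this kind of mixture talin-2 forms droplets when both are disrupted. Disrupting one is not enough, and wild type and the D1 fragment also fail. N773A/E775A targets a single contact, so it will probably leave you with empty fields and a misleading answer.

1. Add K944Q, R945Q and K1061Q to your mutant, keeping it full length.
2. Use full-length talin-2 with L435G to limit cleavage, and put the dye on talin.
3. Premix the proteins and dilute into pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose. After an hour at room temperature, expect micrometre-sized droplets.
4. Run your original mutant alongside at two or three protein concentrations, with salt matched.
5. Include wild type and the five-mutation protein plus A50I, which blocks talin binding. Droplets in these suggest nonspecific condensation or already-open talin.

Give the first purification slot to the five-mutation vinculin, and judge the pair by that sample.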